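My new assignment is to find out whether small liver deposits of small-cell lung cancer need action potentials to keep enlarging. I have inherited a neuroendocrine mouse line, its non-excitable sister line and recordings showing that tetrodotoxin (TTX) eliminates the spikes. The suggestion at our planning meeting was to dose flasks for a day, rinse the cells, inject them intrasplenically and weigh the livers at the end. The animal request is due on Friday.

What will these cells be doing while the deposits enlarge? They will have been free of TTX since the rinse. Worse, they may have compensated for the block and emerged hyperactive. Heavier livers would then look like evidence that spikes suppress cancer, when I had actually stimulated the cells. I have to build the request around inhibition that lasts through outgrowth.

I will begin with three sets of colony plates: vehicle, 1 µM TTX maintained until scoring, and 24 hours of TTX followed by rinsing. If spikes help, I expect the second set to fall below vehicle, while the third may rise above it. The sister line gets identical treatment and should be indifferent. I won't rely on short-term viability, which can stay flat.

Alongside those plates, I will collect lysates for phospho-CREB before dosing, during block and at several times after rinsing. I also want patch recordings, since the case for rebound rests on signalling and growth. Its duration is unknown, so adding a recovery day guarantees nothing.

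Mice cannot tolerate a silencing dose of TTX. I will therefore introduce the chloride channel PSAM4-GlyR and luciferase, then check that uPSEM817 really quiets this line, given that its chloride gradient could make the channel ineffective or excitatory.

The request will list four groups, covering cells with or without the channel and mice given ligand or vehicle. Ligand goes in at 0.3 mg/kg intraperitoneally, five days a week, starting three days after injection. That suits my question about existing deposits, whereas seeding would need coverage from the outset. Weekends could act as small washouts, so I will test withdrawal and close the gaps if activity overshoots.

There is little animal evidence to size this from, so a pilot comes first. I will call firing growth-promoting if verified inhibition slows the rise in luminescence and neither ligand nor channel does so alone.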